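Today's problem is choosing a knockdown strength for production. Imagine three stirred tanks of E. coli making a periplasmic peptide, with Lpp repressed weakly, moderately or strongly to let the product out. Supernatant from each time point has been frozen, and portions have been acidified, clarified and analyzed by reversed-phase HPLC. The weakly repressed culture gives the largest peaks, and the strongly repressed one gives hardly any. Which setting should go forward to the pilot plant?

Cells severely short of Lpp shed outer membrane vesicles, and peptide in those vesicles probably resists acid extraction. The setting you are optimizing can therefore change how much product your assay sees. HPLC may serve well at weak knockdown and miss nearly everything at strong knockdown, reversing your ranking.

Would a spike reveal this? No, because free standard needs no extraction. Nor would a successful microtiter assay, since the same strain can assay correctly in plates and fail in tanks.

So we measure again with detergent. First, take supernatant from which only the cells have been spun out. Acid precipitation, filters and ultracentrifuges may all remove vesicles.

Second, heat it in SDS sample buffer and load several dilutions on a 10–20% Tricine gel. Every gel needs a purified peptide dilution series and a preinduction sample to expose comigrating host proteins.

Third, stain with Coomassie and measure the intact band, leaving out fragments and any lane beyond the linear range.

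Fourth, divide micrograms in the band by microliters of original supernatant loaded. That is g/L. Multiply by the broth's liquid volume fraction to compare tanks per liter of broth.

Fifth, compare with HPLC early, midway and late in each run. HPLC qualifies only where it agrees within replicate error throughout. Otherwise use the gel, verifying a doubtful band by immunoblot or mass spectrometry. Repeat this for any new medium, scale, knockdown strength or extraction, including urea.

To explain a gap, blot supernatant for OmpA against a control without knockdown and gauge lysis from extracellular DNA. Raised OmpA with little lysis points to vesicles, which electron microscopy can confirm.

Now rank the tanks, remembering that densitometry is less precise and counts enclosed product that purification might lose. Enclosure is inferred from just one peptide in one host, which is why you make the comparison yourself.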